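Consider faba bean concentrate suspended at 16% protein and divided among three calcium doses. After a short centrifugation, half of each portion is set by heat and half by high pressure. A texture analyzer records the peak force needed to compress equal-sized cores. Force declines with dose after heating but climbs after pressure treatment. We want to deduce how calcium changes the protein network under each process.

Compare hardness with small-strain storage modulus, G′, and cut cross-sections before deducing anything. The reason follows from how a core forms.

Calcium can weakly gel the suspension, and just tens of pascals of modulus can hold bubbles through a short spin. Heat merges these bubbles, while pressure shrinks them. Thus dose and process together determine the flaws in each core.

As a bookkeeping sketch, write hardness as H = N × D, where N is flawless hardness and D is the fraction remaining given defects. Relative to the calcium-free gel, H/H₀ = (N/N₀) × (D/D₀). One measured ratio cannot determine two unknowns, and replication simply repeats the bias.

We therefore need evidence about each factor. G′, measured within the linear range at one frequency, mainly reflects the network. Photographed sections reveal voids. Falling H with steady G′ and growing voids implicates D. Falling H and G′ without voids implicates N, while increases in both support reinforcement.

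This argument is qualitative, and coarse aggregation could contribute. Test it by degassing before adding calcium and seeing whether voids recede and hardness recovers.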